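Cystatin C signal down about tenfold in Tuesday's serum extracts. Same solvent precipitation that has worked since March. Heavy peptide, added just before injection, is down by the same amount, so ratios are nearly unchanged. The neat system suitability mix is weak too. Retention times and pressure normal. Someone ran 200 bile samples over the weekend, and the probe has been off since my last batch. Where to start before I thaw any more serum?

Start at the ion source, and leave the serum frozen. The weak neat mix and the equal loss of heavy peptide point to the instrument, while normal retention and pressure make an LC fault unlikely.

Check the probe first, since it has been off and takes only minutes to inspect. Compare its position and electrode protrusion with your usual settings, check the liquid fitting for leaks, confirm the gas and voltage connections, and look for a steady spray. Make sure your own source settings are loaded.

If that doesn't restore the suitability signal, fouling from the bile is the likely cause. Clean the curtain plate or cone and the accessible inlet following the manufacturer's procedure, and replace the electrode if it sputters.

Still low? Infuse tuning solution and compare with the last good record. A weak signal with correct masses and peak widths suggests contamination further in, which may need a service visit. A normal signal points to bile residue bleeding from the LC or to short injections, so flush the lines, try fresh solvents and a clean column, and check the autosampler draw.

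Once the suitability mix recovers, reinject Tuesday's extracts. The existing ratios may even be usable if the QCs pass and the weakest peaks still meet your quantification criteria.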